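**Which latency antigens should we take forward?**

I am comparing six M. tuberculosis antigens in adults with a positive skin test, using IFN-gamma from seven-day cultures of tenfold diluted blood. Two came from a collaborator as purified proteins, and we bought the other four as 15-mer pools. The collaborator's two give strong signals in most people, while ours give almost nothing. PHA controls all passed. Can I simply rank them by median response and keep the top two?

**Best answer:** Ranking by median is the usual move, but here it confounds antigen with format. Peptides probably do not survive long enough in whole blood to support a week's response, so your four may be well recognized. PHA would pass regardless.

Retest all six as low-endotoxin recombinant proteins at 5 µg/mL, or compare all six as pools by overnight ELISpot. Discard nothing yet.

Experience elsewhere is mixed and degradation remains unproven. Verify the effect with one known antigen in both forms, overnight and at a week, including unexposed donors to catch responses to protein contaminants.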